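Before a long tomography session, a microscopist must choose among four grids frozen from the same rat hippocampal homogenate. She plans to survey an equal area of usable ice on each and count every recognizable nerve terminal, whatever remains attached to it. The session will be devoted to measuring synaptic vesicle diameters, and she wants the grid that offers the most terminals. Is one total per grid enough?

Count over equal areas of usable ice, applying the same rule for recognizing a terminal on every grid. A membrane-bound profile filled with vesicles is a practical criterion. Spread the survey over several grid squares, because material seldom settles evenly.

Isolated terminals do sometimes need to be divided into classes. When adult rat hippocampus is prepared in plain low-salt sucrose with EDTA, terminals bearing an open scrap of postsynaptic membrane have clefts near 40 nm, whereas those with a sealed postsynaptic compartment are typically nearer 30 nm. Anyone measuring distances across the cleft should keep the two apart, since their proportions would otherwise influence the mean.

Here, however, the count serves a session on vesicle diameters. A terminal adds one to the tally whether its cleft is wide or narrow, and both classes contain vesicles. No distance across the cleft enters either the choice of grid or the later measurement, so sorting would only slow the survey.

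The microscopist should record a single total for each grid and collect from the one with the most terminals per usable area.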